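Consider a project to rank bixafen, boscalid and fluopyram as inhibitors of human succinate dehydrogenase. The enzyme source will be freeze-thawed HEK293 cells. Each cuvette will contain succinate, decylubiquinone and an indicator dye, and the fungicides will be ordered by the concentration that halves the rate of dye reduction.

In freeze-thawed HEK293 cells, added decylubiquinone changes how strongly bixafen inhibits, so its apparent potency partly reflects the recipe. Whether the other two behave likewise needs checking.

Before ranking, measure succinate-driven cytochrome c reduction, which runs on the membrane's own quinone. Test each fungicide near its half-inhibitory concentration against solvent, in replicate, with and without 80 µM decylubiquinone. Subtract blanks blocked with malonate. This route includes respiratory complex III, so control for its inhibition by substituting glycerol-3-phosphate for succinate. If percent inhibition holds steady, added quinone is acceptable in this assay. Otherwise, omit it or state its concentration.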